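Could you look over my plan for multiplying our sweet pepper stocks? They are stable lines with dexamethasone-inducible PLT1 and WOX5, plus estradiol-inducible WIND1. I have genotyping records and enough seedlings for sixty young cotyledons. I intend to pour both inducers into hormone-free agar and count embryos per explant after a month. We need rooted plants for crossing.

Deliver the dexamethasone from beads and leave it out of the agar. In stable tomato lines, supplying it throughout the medium gives abundant globular structures that go no further. Beads give fewer embryos, which can become plants, and they also work in pepper.

Drop 10 µl portions of sterile 1.6% alginate into excess 1% calcium chloride. Soak the beads for over an hour in liquid Murashige and Skoog medium with vitamins, 20 g/l sucrose and 0.5 g/l MES (pH 5.8), then in the same medium with 10 µM dexamethasone. Two hours is a starting guess for loading. Try one bead on each cotyledon's upper face, on hormone-free agar. Co-induce WIND1 with 1 µM estradiol, since success in pepper without it is not established.

Expect embryos in two to four weeks. Move cotyledonary ones to inducer-free medium, allowing about eleven weeks overall for rooted plants.

The evidence is qualitative, so reserve some explants for solvent-only beads and your original plates. Compare cotyledonary embryos and rooted plants per explant.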